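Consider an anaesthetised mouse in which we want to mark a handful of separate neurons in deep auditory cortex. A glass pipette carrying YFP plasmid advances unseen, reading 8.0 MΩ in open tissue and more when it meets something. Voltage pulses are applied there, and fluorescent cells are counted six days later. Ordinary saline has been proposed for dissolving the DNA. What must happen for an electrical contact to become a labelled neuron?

A label requires that the tip meets a cell, that the cell is a neuron, and that it takes up DNA and survives to express it. Yield is the product of these successive probabilities, so a near-zero final term cancels any success in the others.

The final term depends heavily on the filling solution. Pulses permeabilise the membrane, exposing the cytoplasm to the pipette's contents. Saline or ACSF can reduce labelling in mice to essentially nothing, possibly because sodium disturbs ion gradients, though that mechanism remains untested. We therefore choose a cytoplasm-like mixture of 125 mM potassium gluconate, 10 mM NaCl, 20 mM HEPES, 3 mM Mg-ATP and 0.4 mM Na-GTP (pH 7.3, 290 mOsm). It is filtered once 50–300 ng/µl plasmid and a clog-revealing dye are added.

The first term depends on membrane blocking current, which happens with either solution and thus gives no warning. Enter at about 150 mbar, ease to 15 mbar at depth, and move 2 µm each second. A progressive 8–10% increase is sufficient, so this pipette stops at about 8.6–8.8 MΩ. Release the pressure with no suction. Another increase supports contact, while a steep fall means clearing the tip and searching again.

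The second term needs spikes, because other structures also block current. Watch for 1–2 minutes, then challenge silent contacts with single 10–200 nA pulses lasting 2–5 ms. Reject those that stay silent.

Now open the membrane with a one-second, 50 Hz train of 0.5–2 ms pulses, initially near −12 V. Separate mapped sites by at least 200 µm so that cells can be assigned to them, and perfuse on days 4–7.

Only histology measures the whole product, for which one label in six penetrations is a prudent forecast. Verify it in two or three brains, because the underlying evidence is narrow. A saline protocol already proven in the same preparation can be retained.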